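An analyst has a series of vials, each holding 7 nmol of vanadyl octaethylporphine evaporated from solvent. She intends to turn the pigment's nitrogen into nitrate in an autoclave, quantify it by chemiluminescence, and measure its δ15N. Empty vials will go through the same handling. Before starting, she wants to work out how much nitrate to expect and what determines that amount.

Each molecule carries four nitrogens, so P moles of pigment give N = 4PY + B moles of nitrate, where Y is the fractional yield and B is the blank.

Treating Y as a small constant fixed by the pigment's insolubility ignores the reagent. Heated persulfate decomposes to sulfate and oxygen, releasing two equivalents of acid. The remaining hydroxide concentration is therefore approximately its initial value minus twice the initial persulfate concentration. With 0.05 M persulfate, starting near 0.1 M hydroxide leaves almost none, whereas starting at 0.5 M leaves about 0.4 M.

This balance probably explains why Y approaches one in the stronger base without ultraviolet pretreatment, although it does not prove the mechanism. She should use 1 mL of 0.05 M potassium persulfate in 0.5 M sodium hydroxide per tightly capped vial, heat for 55 minutes at 120°C, and expect close to 28 nmol plus the blank.

Rearranging gives her check, Y = (N − B)/(4P). Near-complete conversion is supported only for the pure standard, so other materials should be irradiated until splits with and without exposure agree in yield and δ15N.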